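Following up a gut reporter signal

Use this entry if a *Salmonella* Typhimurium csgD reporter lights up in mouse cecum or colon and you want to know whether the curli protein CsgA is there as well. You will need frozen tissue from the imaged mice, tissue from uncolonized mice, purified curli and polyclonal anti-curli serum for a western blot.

Anti-curli signal from infected colon remains in the well after a single acid treatment, although purified curli gives bands. A monomer-only reading can thus appear to contradict a truthful reporter.

1. Boil 50 mg of cryoground tissue in 500 µL of SDS sample buffer for 10 minutes, spin, and water-wash the pellet twice. Curli stay insoluble.
2. Perform three rounds of 500 µL of 90% formic acid (fume hood), 1 hour at −80°C and 24 hours of acid-compatible lyophilization. This releases subunits.
3. Resuspend in 50 µL of buffer, spin out debris, and load 20 µL unboiled.
4. Include acid-treated standard to locate bands, and identically extracted uncolonized tissue to expose background.
5. Transfer with the wells attached, so that retained material is visible.

Is this certain to work? You can rely on it as a workable way to obtain monomer and dimer from cecum and colon, though some infected mice give neither. Its superiority over one round on identical material is unproven, which you can check by blotting equal halves of one powder prepared both ways. Keep three rounds as standard, and log bandless samples as "reporter positive, CsgA not detected."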